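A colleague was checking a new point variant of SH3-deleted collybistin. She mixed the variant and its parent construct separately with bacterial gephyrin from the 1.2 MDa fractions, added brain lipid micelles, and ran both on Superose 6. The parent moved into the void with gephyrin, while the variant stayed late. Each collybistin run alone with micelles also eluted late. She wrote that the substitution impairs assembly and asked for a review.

Her reading holds. Separate peaks would be uninformative had she used isolated gephyrin trimers without lipid, because even functional SH3-deleted collybistin forms no column-stable complex with those. However, her gephyrin came from the higher-oligomer fractions and brain lipids were present, which is the most favorable combination. The parent construct confirms that this material can assemble, so she has no reason to change the preparation. She should quantify each collybistin's share of band intensity in the void, repeat with fresh batches as usual, and report impaired assembly under these conditions. Weak binding remains possible.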